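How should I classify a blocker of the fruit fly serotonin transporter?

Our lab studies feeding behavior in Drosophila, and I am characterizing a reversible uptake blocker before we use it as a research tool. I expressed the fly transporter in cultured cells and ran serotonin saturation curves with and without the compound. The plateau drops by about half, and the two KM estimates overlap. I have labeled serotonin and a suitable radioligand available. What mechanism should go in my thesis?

Find out whether the IC50 moves between low and high serotonin, and choose the label afterward. Your curves suggest pure noncompetitive inhibition, but a KM interval from suppressed uptake can span severalfold. That leaves room for a blocker that becomes about three times stronger when serotonin is plentiful.

This happens because a resting transporter faces outward, whereas a working one waits facing inward if its potassium-bound return is the slowest step. Serotonin then supplies more of the conformation that an inward-preferring blocker binds best.

1. Titrate the blocker fully at 0.05, 1, and 5 times your control KM, side by side. Keep uptake linear and copy the preincubation from your saturation runs. This is the essential experiment.

2. Divide the low-serotonin IC50 by the high-serotonin IC50 and obtain a confidence interval. Competitive blockers give around 0.2, purely noncompetitive ones give 1, and uncompetitive ones approach 20. Values between these point to mixed binding.

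3. Fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Kic describes the resting transporter and Kiu the saturated one. You would need a cycle model to turn them into conformational affinities.

4. Predict KM relative to control as f + (1 − f)Kiu/Kic, where f is the surviving fraction of Vmax. If your interval covers both that value and 1, the saturation data cannot decide. If it misses the prediction, check equilibration and protocol differences.

5. Compare radioligand displacement in sodium and potassium buffers. Potassium should weaken an outward-preferring blocker and strengthen an uncompetitive one, while a mixed blocker may barely move.

6. Plot reciprocal radioligand binding against blocker concentration at several serotonin levels. Parallel lines mean that blocker and serotonin exclude each other, which is compatible even with uncompetitive uptake kinetics.

These expectations come from very few compounds and may not carry over to flies. A different slow step or altered ion gradients could remove the shift, so let your titrations decide. Meanwhile, write "apparently noncompetitive; IC50 may be severalfold lower at high serotonin."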